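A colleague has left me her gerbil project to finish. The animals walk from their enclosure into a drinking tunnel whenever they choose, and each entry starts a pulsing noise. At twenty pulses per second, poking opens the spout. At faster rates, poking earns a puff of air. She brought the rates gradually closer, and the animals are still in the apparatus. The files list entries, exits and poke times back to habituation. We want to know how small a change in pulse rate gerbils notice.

What matters most is deciding which entries count as trials. Not poking is a hit during fast pulses and a false alarm during safe ones. A gerbil just scurrying in and out supplies one or the other without judging anything. Including such entries drives both rates upward, squeezes d′ and overstates the threshold.

1. I'll plot habituation visit lengths separately for visits with and without pokes. I am looking for a tight cluster of short, pokeless entries beside a broad hump of drinking. If there is no such cluster, I'll leave the data unfiltered, as I would if trials had to be started deliberately.

2. Before seeing any d′, I'll place a cutoff that covers the cluster and has almost no pokes beneath it. It may be a second or a few, but this tunnel's data must decide.

3. I'll remove all entries under that cutoff, for either sound and either response. Longer stays without pokes remain.

4. Per gerbil and rate difference, I'll take the hit rate H and false-alarm rate F from the same days, each as (pokeless visits + 0.5)/(visits + 1), which keeps scores finite.

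5. Using the inverse normal cumulative distribution z, I'll compute d′ = z(H) − z(F) and locate its crossing of 1. I'll also follow the criterion, −[z(H) + z(F)]/2, since animals may grow cautious as the sounds converge.

6. I'll present thresholds from both the full and trimmed records, and repeat with slightly different cutoffs, since I can't predict the size of the shift.

The noise begins before the animal leaves, so trimming may discard real avoidance. Losing proportionally more punished entries would suggest that. Trimming should chiefly lower F, and I won't trust it if H plummets.

Finally, I'll look for slower pokes during punished sounds, which would hint at discrimination my scoring misses, and rerun an easy difference after the hardest to confirm that the gerbils still follow the task.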